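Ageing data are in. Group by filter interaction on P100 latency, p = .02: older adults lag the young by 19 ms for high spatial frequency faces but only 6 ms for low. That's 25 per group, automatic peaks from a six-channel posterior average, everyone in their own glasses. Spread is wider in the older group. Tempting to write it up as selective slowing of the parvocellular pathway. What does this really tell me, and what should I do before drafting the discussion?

It tells you that the measured age delay is about 13 ms larger for high spatial frequency faces, but it doesn't identify a pathway. If the peak picks are sound, my first suspect is reduced effective contrast. Older eyes lose sensitivity to fine detail, everyday glasses may not suit the screen distance, and both blur and low contrast delay the P100. Spatial filtering also doesn't cleanly isolate parvocellular input.

Before drafting, I'd do the following:

1. Inspect the peaks, plotting each channel by group and filter. Small, central high-pass faces can turn O1, Oz and O2 negative during the P100, so your average may mix polarities and distort latency. This may not hold across labs or ages, so check yours. If so, remeasure everything at PO7 and PO8, provided they're positive throughout. Use one window covering every peak, past 140 ms if needed. Small, broad P100s also invite mispicks, which could explain the wider spread. Confirm the interaction with fractional area latency or jackknifing.
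2. Check vision. Measure acuity and contrast sensitivity at the screen distance, recalling people if possible, and ask about varifocals and cataracts. See whether these predict the high minus low latency difference within each group.
3. Test robustness. Run a Welch test on the difference scores, bootstrap the confidence interval, and look for influential individuals. Repeat on log latencies to address proportional slowing.
4. Compare the stimuli's RMS contrast, since high-pass faces have much less unless equated.

If it survives, report a greater age-related P100 delay for high spatial frequency faces, with optical and neural explanations both open. The most useful follow-up would be testing young adults with blur and contrast adjusted to match the older group's vision.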